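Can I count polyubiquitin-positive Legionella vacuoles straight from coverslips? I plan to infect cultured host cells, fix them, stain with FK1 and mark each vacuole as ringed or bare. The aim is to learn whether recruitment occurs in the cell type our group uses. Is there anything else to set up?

Usually you can. Intact staining works in mouse bone marrow-derived macrophages and generally in U937 cells. Labs differ, though, and one reports bright cytosol concealing the signal in U937 and Drosophila Kc167 cells, so an apparently bare vacuole could be coated.

Infect your cells for 1–2 hours with wild-type bacteria and, separately, a translocation-defective dotA mutant. Add a secondary-only coverslip and use identical, unsaturated imaging settings. If FK1-dependent background obscures the wild-type rings, try staining isolated vacuoles from both infections. If those rings are clear and dotA is near zero, count from your coverslips.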